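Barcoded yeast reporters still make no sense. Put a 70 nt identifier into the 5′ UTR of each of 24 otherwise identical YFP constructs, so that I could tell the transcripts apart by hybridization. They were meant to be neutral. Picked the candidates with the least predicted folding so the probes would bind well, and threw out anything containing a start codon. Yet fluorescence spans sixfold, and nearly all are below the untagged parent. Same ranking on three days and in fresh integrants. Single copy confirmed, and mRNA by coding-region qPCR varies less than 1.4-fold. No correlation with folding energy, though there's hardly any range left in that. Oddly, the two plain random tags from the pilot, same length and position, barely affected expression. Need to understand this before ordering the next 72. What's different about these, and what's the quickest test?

My best bet is that selecting for minimal folding skewed base composition. The least folded sequences tend to be G-poor and often C-rich, which enriches UCC and ACCAC, motifs that may repress translation in yeast. That would fit the steady mRNA and the harmless random tags.

The quickest test is to plot log fluorescence per mRNA against the count of these motifs and each base's fraction for all 26 tags, looking for these, in order:

- If expression falls with motif count or C content, exclude both motifs and cap C.
- If the dim tags carry long A or U runs, which may recruit RNA-binding proteins, limit runs to four.
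- If they carry UUG, CUG, ACG or AUU with A at -3, your filter may have missed near-cognate starts, and you should exclude those contexts.

To confirm, replace the suspect feature in two dim tags (C to A within the motifs, if it's those, without creating AUGs) and add it to a pilot tag. Also shuffle one dim tag, choosing a version without UCC or ACCAC, since staying dim implicates composition, while recovery implicates a motif.

For the next 72, match the pilot tags' composition and reject only strong hairpins, upstream starts and the two motifs, including at junctions. Keep roughly the first 45 nt of the leader identical if you can, since sequence near the cap may affect ribosome recruitment. Test eight before ordering the rest. If those still vary, move the identifier to the 3′ UTR and recheck both mRNA and fluorescence.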